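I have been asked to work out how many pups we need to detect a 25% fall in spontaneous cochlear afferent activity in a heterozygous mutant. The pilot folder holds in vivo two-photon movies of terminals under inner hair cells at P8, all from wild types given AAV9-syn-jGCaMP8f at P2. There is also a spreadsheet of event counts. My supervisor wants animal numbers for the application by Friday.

A terminal this small yields few photons, so its event count depends on how much indicator it contains. Six days after injection, expression may be too weak to lift small transients above noise. I should expect something like a tenth of the transgenic rate, despite the newer sensor. A power calculation on this spreadsheet could mostly describe detection failures.

Dividing by labelled terminals would not restore lost events, and good immunostaining would not prove live brightness. Virus could tell us whether activity is abolished, but for a 25% change I want Snap25-GCaMP6s crossed into our line. I will propose a new pilot.

1. I will open the apical bone with the duct membranes intact, since rupture enlarges and prolongs supporting-cell waves.
2. I will record at least five minutes per field, sampling both the busier pillar side and the modiolar side.
3. I will replace frames defocused by breathing, correct drift, and interpolate traces across the gaps.
4. I will segment the mean image with top-hat filtering and Voronoi-Otsu labelling, assigning terminals to the nearest hair cell and settling doubtful cases by trace correlation.
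5. Using baseline F0, I will compute (F − F0)/F0 and count peaks exceeding twice the trace's standard deviation and 200 ms at half maximum.
6. I will pool by hair cell, merge peaks within one second, and divide by recording time.

I expect around four visible terminals and one or two events per minute per hair cell. Then pups per group ≈ 16s²/(0.25m)², for 80% power at two-sided 5% significance, where m and s are the mean and standard deviation of per-animal rates.

The expression explanation is unproven, and transgenics can miss events too, so I will plot rate against brightness and noise in both pilots. Friday's numbers must be marked provisional.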